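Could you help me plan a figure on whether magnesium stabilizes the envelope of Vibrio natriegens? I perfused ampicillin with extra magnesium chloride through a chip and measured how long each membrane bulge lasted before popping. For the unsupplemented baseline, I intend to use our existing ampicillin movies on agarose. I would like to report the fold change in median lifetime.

Collect a new baseline in the chip, with identical ampicillin, pump speed and medium change but no extra magnesium. Gentle perfusion can pull bulges off cells, after which they stop enlarging and linger. An agarose baseline would credit magnesium with that extra time.

Whenever a gap opens or a bulge moves independently, log detachment as its own outcome. Give each condition's detached fraction, and show lifetimes both including and excluding those bulges, since deletion alone also biases results. The evidence is limited and comes from E. coli, so check whether your bulges actually separate.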